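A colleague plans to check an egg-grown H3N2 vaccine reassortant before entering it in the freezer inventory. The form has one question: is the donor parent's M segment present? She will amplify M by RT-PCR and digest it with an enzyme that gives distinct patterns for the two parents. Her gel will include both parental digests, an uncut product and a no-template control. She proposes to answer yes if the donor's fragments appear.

The plan is sound, and the digest is sufficient. RFLP becomes a weak foundation when someone uses it to explain a phenotype by a segment's origin. Egg-grown vaccine reassortants nearly always have amino acid differences from their parents, and sequencing occasionally finds both parental versions where a digest reported one. An explanation of that kind therefore needs the tested stock sequenced and the trait followed through verified clones.

Her form asks only whether the donor's M segment is there. If a second population were present too, the donor's segment would still be present. If the segment had picked up a substitution, it would still have come from the donor. Neither finding would change her answer.

Her controls cover what matters for this claim. The parental digests show that the enzyme works and distinguishes the two sources, the uncut product identifies undigested material, and the blank reveals contaminated reagents. She should run the gel as proposed and, if the controls behave and the donor's fragments appear, enter yes.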